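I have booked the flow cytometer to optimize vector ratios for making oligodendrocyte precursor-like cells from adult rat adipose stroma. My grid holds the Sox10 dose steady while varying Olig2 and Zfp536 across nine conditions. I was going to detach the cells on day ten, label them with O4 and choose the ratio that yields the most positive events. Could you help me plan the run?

Move the ranking to a microscope, because detaching cells destroys the morphology you need. Your O4 gate would collect unconverted cells, since Sox10 alone induces O4 and proliferation. Conversion only emerges after three to four weeks, so fix at four and six.

Stain myelin-associated glycoprotein (MAG). It appears early here and, unlike MBP, MOG, CNPase and O1, is absent beforehand. Rank ratios by small, branched, MAG-positive cells per 100 intact nuclei across whole wells. Support comes from one laboratory, so confirm that vector-only and Sox10-only wells remain largely MAG-negative.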